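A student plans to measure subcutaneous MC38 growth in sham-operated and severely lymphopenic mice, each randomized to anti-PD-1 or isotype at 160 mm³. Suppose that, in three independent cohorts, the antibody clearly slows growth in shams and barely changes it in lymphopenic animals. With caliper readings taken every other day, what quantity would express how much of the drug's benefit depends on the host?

While growth is roughly exponential, each tumor follows log V(t) = log V(0) + gt, where g is its group's growth rate. Hosts may differ without treatment, so define the benefit within each:

B = g(isotype) − g(anti-PD-1).

The benefit lost with lymphopenia is then

D = B(sham) − B(lymphopenic).

D approaches zero when both hosts benefit equally, as can happen with just-palpable MC38, or when neither benefits, as can happen with advanced tumors. Neither outcome shows that lymphopenia never matters. When advanced tumors resist even in controls, giving chemoradiotherapy first can separate the hosts, although D then describes only blockade after that treatment.

Whether larger tumors respond to antibody alone varies between laboratories and needs checking locally. These cohorts supply that check. At 160 mm³, B(sham) is repeatedly positive while B(lymphopenic) is small, so nothing is concealing the difference.

Keep anti-PD-1 alone. Fit log volume with a mixed model that accounts for mouse and cohort, and report D, the host × treatment × time interaction, with its confidence interval.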